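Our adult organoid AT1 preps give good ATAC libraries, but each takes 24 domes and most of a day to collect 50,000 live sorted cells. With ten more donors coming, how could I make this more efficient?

I'd start by asking for fewer cells. Omni-ATAC usually gives good libraries from 10,000 to 20,000, which would take you to roughly five to ten domes. Split your next prep into 50,000, 20,000 and 10,000 cells, scale down the Tn5 and reaction volume, and compare TSS enrichment, unique fragments and peak recovery. This leaves the biology unchanged, so your finished donors stay comparable.

On that same prep, count cells after gel removal, digestion, filtering and sorting, since about 2,000 per dome suggests substantial losses. If digestion is the problem, remove the Matrigel thoroughly first, then digest in rounds of five to ten minutes, moving freed cells into cold buffer each time. Use BSA-coated tubes, wide-bore tips and a 100 µm or larger nozzle. A directly conjugated antibody saves a staining step.

If the cultures are already mostly AT1 and you sort mainly for viability, try isolating nuclei straight from the recovered organoids. That removes both digestion and sorting, but includes any residual AT2 cells. Monolayer differentiation also makes harvesting easier, but substrate stiffness affects YAP and chromatin, so I wouldn't switch partway through a cohort.

If you withdraw CHIR and growth factors when adding a LATS inhibitor, that may be costing you cells, as it can leave organoids small and hard to dissociate alive. Adding the inhibitor to complete expansion medium still induces AGER and keeps them growing, but gives largely transitional cells mixed with AT2 cells. Save that for a new cohort, and compare live AGER-positive singlets per dome first.

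Finally, run two or three donors per sort day, mixing any comparison groups. Tagment immediately, freeze the purified DNA at minus 20°C, and amplify all ten donors together.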